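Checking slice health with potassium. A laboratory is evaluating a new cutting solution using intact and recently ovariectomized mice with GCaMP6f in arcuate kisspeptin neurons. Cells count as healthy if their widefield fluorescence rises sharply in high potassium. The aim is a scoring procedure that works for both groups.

Normally you would set the lamp once on intact tissue, but that can make healthy cells fail. After ovariectomy, resting fluorescence may be severalfold higher despite apparently similar indicator levels, leaving little room for a rise before the camera saturates. Evidence on the magnitude is thin, so try potassium on both groups first. If no shared setting works, keep exposure and gain unchanged and match baselines with the lamp, placing the 90th intensity percentile below roughly 30% of camera range. Note each power, and confirm that peaks are unclipped before scoring.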